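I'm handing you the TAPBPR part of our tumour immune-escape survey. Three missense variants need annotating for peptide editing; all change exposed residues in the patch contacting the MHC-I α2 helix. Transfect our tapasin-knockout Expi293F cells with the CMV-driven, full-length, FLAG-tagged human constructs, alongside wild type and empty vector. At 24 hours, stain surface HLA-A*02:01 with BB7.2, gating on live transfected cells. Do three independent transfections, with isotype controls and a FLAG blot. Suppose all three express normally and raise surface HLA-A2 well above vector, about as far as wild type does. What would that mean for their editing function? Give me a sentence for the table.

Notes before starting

The table asks about editing, so I need to work out what an A2 molecule must have been through to get stained. It folds with β2-microglobulin, acquires a peptide good enough for export, and survives at the surface until BB7.2 binds. The antibody says essentially nothing about which peptide is present or whether it replaced a weaker one.

Could the rise be spurious? Empty vector covers transfection stress, the isotypes and live gate cover sticky cells, and three transfections should establish a large effect. Endogenous TAPBPR is present in the vector sample too. With normal FLAG bands, I'd believe that each variant folds well enough to cause the rescue.

Does that rescue require editing, though? TAPBPR also acts as a chaperone, stabilising empty or poorly loaded MHC-I. Without tapasin, A2 that would otherwise be degraded could simply be kept receptive until a peptide arrives, and this allele loads comparatively well unaided, including with signal sequence fragments. A variant that still holds A2 but is poor at dislodging peptides could therefore deliver just as many molecules to the surface, carrying a different repertoire.

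The position of the substitutions doesn't settle it. The α2 contact serves both binding and groove opening, so rescue argues against complete loss of the interaction. But CMV-driven expression could supply enough protein to hide considerably weaker binding or slower catalysis, with wild type and variants all reaching a ceiling set by A2 supply. In an immune-escape survey, writing "editing preserved" risks discarding a variant that matters at tumour expression levels.

I'm confident this result would leave editing undecided, although the variants may well be normal. I'll run the experiment as specified and, if it comes out as supposed, enter this for each: "Expressed normally and increases surface HLA-A*02:01 comparably to wild type when overexpressed in tapasin-knockout cells, consistent with retained chaperone activity; peptide editing is not determined by this assay."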